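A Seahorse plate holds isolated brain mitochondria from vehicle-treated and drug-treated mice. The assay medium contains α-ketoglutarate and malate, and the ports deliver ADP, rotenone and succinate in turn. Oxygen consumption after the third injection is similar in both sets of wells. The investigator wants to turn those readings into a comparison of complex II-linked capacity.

Most people would divide the treated rate by the vehicle rate, assuming that rotenone cancels the starting substrates. But injections remove nothing from a well. Write each reading as R = C × (1 − s), where C is the succinate rate with glutamate and s is the fractional suppression in the current medium. Then:

R(treated) / R(vehicle) = [C(treated) / C(vehicle)] × [(1 − s(treated)) / (1 − s(vehicle))]

The measured ratio gives the desired one only if suppression is equal. With α-ketoglutarate, s can be around 0.4 or higher and can differ between groups, cancelling a real difference. The likely reason is that transamination continues despite rotenone: α-ketoglutarate favours the complex II inhibitor oxaloacetate, while glutamate clears it.

It follows that C must be measured directly. Load wells with 10 mM glutamate and 2 mM malate, without α-ketoglutarate. Inject 2 mM ADP with 10 mM pyruvate, about 1.5 µM rotenone, then 10 mM succinate, titrating these final concentrations for the plate. Compare those plateaus. Since the size of s is poorly established, include α-ketoglutarate wells from every preparation and calculate s = 1 − R/C.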